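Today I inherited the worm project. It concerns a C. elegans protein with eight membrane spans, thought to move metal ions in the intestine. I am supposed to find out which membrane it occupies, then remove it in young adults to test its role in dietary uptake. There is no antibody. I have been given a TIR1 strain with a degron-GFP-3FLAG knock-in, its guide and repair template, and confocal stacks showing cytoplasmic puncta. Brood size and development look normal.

Before naming those puncta, I need to know whether the protein would be there without the cassette. A degron fusion can leave most of a multipass protein partway along the secretory route. The worms might thrive on the little that reaches its destination, so their fertility settles nothing. More isolates, or fractions from this strain, would only show me the same fusion again.

My priority is therefore a 3FLAG-only knock-in, which will supply the location. I will reuse the parent strain, guide and homology arms, and preserve the linker and untranslated region.

I will stain both strains for FLAG without auxin, alongside apical, basolateral, endosomal, Golgi and endoplasmic reticulum markers. Residence could be temporary, so I want dividing embryonic gut cells and larvae as well as adults. For each cell, I will subtract background and divide the signal within each marker mask by the total. A strain difference must exceed the spread among independent isolates. Longer exposures may uncover a faint, properly delivered pool.

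Next I will blot the strains side by side. Once I account for the added mass, a different balance of full-length and shorter species would hint at disturbed processing.

If the patterns conflict, 3FLAG gives my working answer. I will test it by tagging another position, especially if it also sits in the Golgi or endoplasmic reticulum.

The inherited strain could still handle the uptake experiment. It must behave normally untreated, lose the protein efficiently and be rescued by a copy lacking the degron. RNAi should reproduce the defect. If those checks fail, I will relocate the degron or switch systems. Metal measurements will include untreated degron worms and auxin-fed parents, since apparent health does not guarantee normal chemistry.

The basis for my concern is slim, and bulk itself is not established as the cause. Comparing my own strains will show whether it applies here.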